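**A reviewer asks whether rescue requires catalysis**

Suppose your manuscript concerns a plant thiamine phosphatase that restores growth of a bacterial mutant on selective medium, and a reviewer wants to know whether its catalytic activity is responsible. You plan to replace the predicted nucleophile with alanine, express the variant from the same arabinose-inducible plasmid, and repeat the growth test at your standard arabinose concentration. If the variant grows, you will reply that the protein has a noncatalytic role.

**Possible fault.** Growth under induction would not justify that reply. The esterase BioV retains weak activity after losing its catalytic serine, and when induced it still rescues *E. coli* ΔbioH. So little activity probably suffices because the cell's requirement for biotin is tiny. Without inducer, the mutant fails and the wild type still grows. A damaged thiamine phosphatase could conceivably pass an induced test as well.

**Procedure.**

1. Prepare your usual selective medium with and without arabinose, using glycerol as the carbon source if the strain allows it. Also prepare a supplemented plate on which the host grows without rescue.
2. Streak the wild type, variant and empty vector on all three, starting from uninduced cultures. Confirm that all grow when supplemented and that the vector fails under selection.
3. Look at the wild type without arabinose. If it complements, base your answer on that plate. This is the most important step, since it tests the variant without a surplus of protein.
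4. If the wild type requires arabinose, try increasing the concentration from zero and comparing the strains at the first dose that works, which may or may not separate them. If the variant grows even uninduced, see whether glucose or a lower-copy plasmid uncovers a difference.
5. Purify both proteins and compare phosphatase activity across a dilution series. Judge the defect at low concentrations where the wild type is clearly active, and use higher ones to look for residual turnover.

**Reply.** A variant that grows only when induced behaves as a severely weakened catalyst would, and gives you no grounds to claim a second function. Show the induced and uninduced plates together, with a check that the variant is made and soluble. If the wild type rescues uninduced and the variant does not, tell the reviewer that the result supports a requirement for catalysis.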